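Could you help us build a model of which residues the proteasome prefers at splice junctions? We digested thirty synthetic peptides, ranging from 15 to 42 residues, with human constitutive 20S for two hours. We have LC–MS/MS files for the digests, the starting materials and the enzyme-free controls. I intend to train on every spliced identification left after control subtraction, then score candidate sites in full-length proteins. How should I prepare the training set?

Train on internal products only. Set aside anything containing a substrate's first or last residue in either splice partner. Such products are about half spliced, against roughly an eighth of internal ones, so your model would learn where your peptides happen to stop. You may lose around 70% of spliced identifications, so favor long substrates.

Also search the starting materials for faulty chains, especially deletions, and drop products sharing their junctions, since digested impurities escape control subtraction. Confirm influential products with independently synthesized substrate. Transfer to proteins is unproven, so test on a protein digest.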